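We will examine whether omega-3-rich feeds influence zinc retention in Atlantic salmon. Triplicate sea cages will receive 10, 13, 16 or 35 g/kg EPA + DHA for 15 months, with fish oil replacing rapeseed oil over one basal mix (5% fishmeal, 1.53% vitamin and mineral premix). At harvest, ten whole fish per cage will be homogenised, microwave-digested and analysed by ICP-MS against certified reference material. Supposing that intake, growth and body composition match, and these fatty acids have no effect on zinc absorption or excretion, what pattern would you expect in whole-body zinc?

The four feeds differ in their oil blend, so the first thing to check is whether they also differ in zinc supply. If fish oil brought appreciable zinc with it, whole-body zinc could rise with EPA + DHA even though the fatty acids did nothing.

The amounts rule that out. Zinc in salmon feed comes from the premix and the protein meals, typically totalling roughly 100–200 mg/kg, and these ingredients are the same in every diet. Feed oils carry very little, generally a few mg/kg at most. Raising EPA + DHA from 10 to 35 g/kg means exchanging roughly 100–150 g of oil per kg of feed. Even if the two oils differed by a generous 5 mg/kg, dietary zinc would shift by less than 1 mg/kg, or under about 1% of the total. That is smaller than ordinary analytical and cage-to-cage variation. Replacing fishmeal with plant protein would be different, because it changes both zinc and phytate, but fishmeal stays at 5% throughout.

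With equal intake, all groups therefore eat essentially the same amount of zinc. With absorption and excretion unaffected, they retain the same amount, and matching growth and body composition mean that it is distributed through the same mass of comparable tissue. Fifteen months of feeding does not magnify the tiny proportional difference in supply.

Whole-body zinc should be essentially flat across 10, 13, 16 and 35 g/kg EPA + DHA, probably at a few tens of mg/kg wet weight as a rough estimate. Zinc per fish and the percentage of ingested zinc retained should also match. The three cage means for each diet, which are the true replicates, should scatter around a common value with no dose trend.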